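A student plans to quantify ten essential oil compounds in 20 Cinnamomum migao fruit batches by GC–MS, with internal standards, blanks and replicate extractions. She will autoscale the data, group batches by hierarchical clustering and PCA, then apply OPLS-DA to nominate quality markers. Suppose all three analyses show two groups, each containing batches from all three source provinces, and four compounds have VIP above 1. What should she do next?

Hierarchical clustering and PCA use no group labels, so their agreement is reasonable evidence of two chemical profiles among these batches. Internal standards, blanks and replicate extractions let her judge whether the separation exceeds measurement error. Because both groups contain batches from all three provinces, province does not account for the split, and the compounds that drive it should not be presented as markers of origin.

Does it matter that OPLS-DA was given groups derived from the same data? It would if she offered its separation as independent proof that the groups exist, since it was asked to find that very split. Her purpose, however, is to identify which compounds contribute most to a pattern already visible without labels, and it can do that. Squared VIP values average one, so values above 1 mark the larger contributors and are not a significance test. That is sufficient for a shortlist.

Autoscaling gives minor and major constituents equal weight, so she now needs the original concentrations to see how large each difference is, which group has more, and how much the groups overlap. The PCA loadings should point to much the same compounds. Records of fruit maturity, harvest date, drying and storage may suggest why the groups differ. Which profile represents better fruit is a further question, requiring a relevant measure such as biological activity or an accepted grade.

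She should therefore report two chemical groups that cut across provinces and nominate the four compounds as candidate quality markers, giving their concentration ranges in each group. Her next experiment should measure them in new batches, to see whether they distinguish the same two profiles and track an independent measure of quality.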